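# A germline promoter does not guarantee a germline-only transgene

Whenever you rely on a tissue-specific promoter to confine a transgene, as in tissue-specific rescue, the product may also turn up elsewhere. In C. elegans, a single-copy transgene with the germline mex-5 promoter driving red-tagged genomic rme-2 can give signal in the intestine, even though RME-2 is known as an oocyte yolk receptor. Predicting from the promoter alone would miss this, and you might dismiss the signal as autofluorescence or credit rescue to the germline without checking.

The cause is not established. Introns can contain enhancers, and GATA factors drive intestinal genes, so one possible explanation is that putative GATA sites in the native rme-2 introns switch the construct on in the gut. Alternatively, the promoter fragment or insertion site could be responsible. Consider the whole construct, and check the intestine whether or not you find such motifs.

Gut granules autofluoresce, so image whole transgenic animals beside age-matched untagged animals, with identical settings, in the tag's channel and one other. In gut cells away from the gonad, a clear excess only in the tag's channel means that the tag is there. Fluorescence does not show where the protein was made, so if that matters, look for transgene RNA in the intestine.

If the gut signal is real and you need to remove it, the first thing to try is cDNA with synthetic introns, inserted at the same locus and imaged the same way. Losing the gut signal while the germline stays as bright implicates the native introns. If it persists, look to the promoter, other retained sequence, the insertion site or protein arriving from the germline.

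Don't assume that this pattern carries over to other genes, promoters or loci, or that the endogenous protein is in the gut. For a similar construct, intestinal expression is a possibility to check rather than the expected result.

The usual approach still has its place. Rescue remains good evidence that a tagged protein works, and this rme-2 construct does rescue its mutant. Choosing by promoter is enough for an inert marker that outlines recognizable germ cells, provided that gut signal does not overlap your measurement. Gut signal that matches untagged animals in brightness and pattern is rightly treated as autofluorescence, though expression too weak to see remains possible.

If your conclusion depends on the protein being only in the germline, compare the gut with untagged controls first. If the tag is there, assign a germline site of action only once rescue holds without the gut signal.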